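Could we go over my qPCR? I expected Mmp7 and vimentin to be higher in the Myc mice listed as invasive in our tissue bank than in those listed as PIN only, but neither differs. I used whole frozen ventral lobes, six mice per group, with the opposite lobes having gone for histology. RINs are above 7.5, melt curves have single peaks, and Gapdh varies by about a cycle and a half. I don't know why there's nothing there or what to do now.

Most likely, both groups of lobes are mostly PIN. Invasion is often focal, so its signal gets diluted, and the opposite lobe may not match.

1. Have the slides rescored blind for percentage invasive area, since bank labels may reflect tiny or doubtful foci. Add keratin 5 or p63, because cribriform PIN often loses its smooth muscle and can be mislabelled invasive. Count infiltrating glands without basal cells as definite carcinoma, and record microinvasion separately. Plot expression against those areas.
2. Add two references, such as Hprt and Tbp, because your Gapdh spread could hide a twofold change. Check that target Cts are below about 32, and include wild-type prostate to see whether expression has already risen in PIN.
3. Stain the existing blocks for MMP7, vimentin, pan-keratin and smooth muscle actin, comparing confirmed invasive foci with neighbouring PIN. Stromal vimentin swamps epithelial changes in bulk RNA.

If the foci stain differently, microdissect them for RNA. Otherwise, these genes may simply not track invasion here.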